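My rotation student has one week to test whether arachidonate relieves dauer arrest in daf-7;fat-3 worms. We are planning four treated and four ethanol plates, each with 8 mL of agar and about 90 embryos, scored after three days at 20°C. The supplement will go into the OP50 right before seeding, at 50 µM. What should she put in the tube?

Most people would reach for free arachidonic acid, but under your conditions it gives no detectable rescue, while methyl arachidonate cuts dauer formation. One suspicion is that the ester slips through membranes better, though I could also believe the acid is lost before the worms eat it. With the acid, she would spend her week getting a misleading no. Have her mix 4 µL of 100 mM methyl arachidonate in ethanol into each plate's OP50, giving 50 µM over the agar, and use 4 µL of ethanol for controls.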